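Does a stain for unpolymerised actin show only that? Fluorescent DNase I also binds filament ends and mitochondria, so it probably exaggerates free actin in the crowded centre of a neuron's growing tip. Imaging more cells cannot help, because any signal with an extra source carries it into every replicate.

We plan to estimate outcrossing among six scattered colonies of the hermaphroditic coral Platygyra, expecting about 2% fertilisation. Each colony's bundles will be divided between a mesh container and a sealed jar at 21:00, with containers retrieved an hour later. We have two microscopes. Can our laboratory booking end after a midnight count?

This schedule treats a mixed total as pure, which overstates the wanted part. Embryos correspond to the fluorescence, outcrossing to free actin, and selfing to the unwanted binding. Colonies that never exchange sperm could thus be recorded as mates.

Microscopists can gauge their extra signal in sister cells emptied of soluble actin. Sister jars offer less assurance, since the whole 2% can be selfed even when they show nothing. Selfing may also surface only after midnight, probably because ageing gametes lose their barrier to it.

Book two more days. Score jars and containers at midnight and 03:00, isolate embryos by the four-cell stage, and rear them for about 36 hours. Preserve larvae and tissue from all nearby gravid adults, mothers included, for SNP genotyping, which alone establishes whose sperm succeeded.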